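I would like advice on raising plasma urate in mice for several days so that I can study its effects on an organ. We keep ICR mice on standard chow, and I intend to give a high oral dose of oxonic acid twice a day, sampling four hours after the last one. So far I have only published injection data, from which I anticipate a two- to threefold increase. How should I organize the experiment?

A quick experiment could conclude that urate does nothing to your organ when urate never rose. In mice like yours, 1.5 g/kg orally twice daily for one to three days can leave four-hour levels near saline, apparently through incomplete uricase inhibition. Evidence is limited and laboratories report mixed outcomes, so verify the response yourself.

1. Take effect sizes only from work matching your species, strain, route, dose, duration, purine intake and sampling time. Assume a ratio near one for the regimen above, but do not extend that to injections, chronic feeding, purine-rich diets or rats.

2. Choose a way to obtain a rise. Adding 1.5 g/kg inosine to each dose gives about 120 µM, which is only low-normal for humans. Alternatively, try oral potassium oxonate alone at 250 mg/kg daily for seven days, which can work in male Kunming mice. Check for kidney injury, and establish the size and timing of that rise.

3. Pilot saline and inhibitor alone, plus inosine alone and the combination if you use the precursor. Sample at roughly one, two, four and eight hours so that a transient peak is less likely to escape you. This step matters most.

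4. With inosine, assess urate's effects by comparing the combination against inhibitor alone. The inosine group reveals what the precursor does by itself.

5. Make sure your calibration quantifies both saline and inhibitor-only samples. Start with a top standard near 300 µM for the combination (1 µg/mL is 5.95 µM), and adjust both ends after the pilot.

6. Dilute plasma straight into ice-cold 5% perchloric acid and assay within a day. Make fresh urate stocks at about 0.5 mg/mL, since alkaline stocks at 5 mg/mL can crystallize during long refrigeration.

7. Measure urate in the organ, which may not follow plasma. Time your endpoints knowing that plasma drifts back toward baseline within one to three days after dosing ends.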